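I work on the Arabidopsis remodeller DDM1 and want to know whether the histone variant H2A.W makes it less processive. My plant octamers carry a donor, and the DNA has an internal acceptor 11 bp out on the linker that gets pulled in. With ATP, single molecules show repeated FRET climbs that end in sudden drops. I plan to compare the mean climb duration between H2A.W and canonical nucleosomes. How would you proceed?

First compare labelled and unlabelled nucleosomes in matched native-gel sliding reactions for each octamer, dividing product intensity by total nucleosome intensity. An incoming dye can hinder remodelling, so if labelling lowers that fraction, your climbs may be aborted attempts and cannot measure processivity. Switch to an exit-side dye in that case.

Next, image DDM1 without ATP and with a non-hydrolysable analogue. Binding alone may yield roughly half the climb and as many drops, so attribute only the excess to hydrolysis. Findings are sparse and vary between labs, so verify both effects for DDM1.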